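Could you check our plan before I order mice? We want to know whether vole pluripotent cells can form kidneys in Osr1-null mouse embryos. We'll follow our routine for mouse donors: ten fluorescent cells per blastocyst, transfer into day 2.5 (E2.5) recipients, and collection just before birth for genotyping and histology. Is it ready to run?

You have over two weeks between intervention and inspection, and whatever appears and perishes in that gap will be scored as never having existed. Stroke researchers face this with tiny injected clots, which plug rat brain vessels but can leave no trace a day later.

Your equivalent would be a rescued embryo that is then resorbed. Rat donors need roughly 30–40% tail chimerism to make kidneys in these hosts, and such embryos reportedly don't get beyond E14.5. I don't know that vole cells behave similarly, but if so you would wrongly write them off.

Move the first collection to E13.5, eleven days after transfer. Note dead embryos and resorptions, genotype the rest, and plot kidney number against the labelled percentage of tail cells by flow cytometry. Check in non-null littermates that tail tracks kidney contribution for voles, and don't accept a negative from weak chimeras alone. For histology, mature any kidneys on filters for five to seven days.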